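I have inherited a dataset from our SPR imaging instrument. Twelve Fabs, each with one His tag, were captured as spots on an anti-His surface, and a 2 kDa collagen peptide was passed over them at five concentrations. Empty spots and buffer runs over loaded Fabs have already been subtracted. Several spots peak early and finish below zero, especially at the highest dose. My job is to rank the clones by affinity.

Batch global fitting is tempting, but I could end up ranking partly by Fab loss. An array still senses mass, and binding can apparently release singly tagged Fab from anti-His. My buffer runs never saw peptide, so they cannot remove that effect. Each percent of Fab lost costs about a quarter of the full peptide signal.

First I will check that peptide is not sticking to the empty spots. Clones with no sag or negative tail can keep the global 1:1 fit.

For the others, I will stop association before it turns down, fit R = Req × (1 − exp(−kobs × t)), and take ka from the slope of kobs against molar concentration. Dissociation gets its own fit, R = A × exp(−kd × t) + offset, timed from injection end with negative offsets allowed. Forcing zero would probably exaggerate kd. Then KD = kd/ka.

This remedy is unvalidated, so I will move the windows, drop the top dose and log every cut. Clones whose estimates wander need remeasuring with biotin capture.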